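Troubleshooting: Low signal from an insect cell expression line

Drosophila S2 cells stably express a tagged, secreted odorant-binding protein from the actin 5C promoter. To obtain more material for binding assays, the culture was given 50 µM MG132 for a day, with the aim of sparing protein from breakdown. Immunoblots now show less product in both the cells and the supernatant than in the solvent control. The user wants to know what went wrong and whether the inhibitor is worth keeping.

**Possible cause:** The cells may have lost transgene mRNA. A constitutive promoter does not ensure a constant transcript level under long, heavy MG132 treatment, and product can drop severalfold in both compartments. Cellular protein is approximately translation rate × mRNA / (degradation rate + secretion rate). For an efficiently secreted product, there is little degradation to prevent and much synthesis to lose. Adding more inhibitor may make matters worse.

The evidence comes from a narrow vertebrate cell setting with a CMV promoter, and toxicity has not been excluded. Treat this explanation as something to test in S2 cells.

**What to do:**

1. Start with RT-qPCR of treated and control cultures, and repeat it for every later blot. Remove construct DNA with DNase and run controls without reverse transcriptase. Check that reference genes are steady at equal RNA input, then calculate 2^(−ΔΔCt).
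2. Blot the insoluble pellet alongside lysate and supernatant to find any product that has aggregated.
3. Set the protein change beside the mRNA change. If both are down, reduced synthesis is a likely contributor, and you still do not know whether the proteasome degrades the product.
4. Test 1–10 µM for 2–8 hours against matched solvent. Select the lightest exposure that raises polyubiquitin while sparing viability and transcript. Concentrate the supernatant if the signal is too low.
5. Express an unrelated reporter from the same vector. If its transcript also drops, suspect the promoter or a cell-wide disturbance. Do not attribute the loss to regulation of the native gene without testing that idea.
6. Follow turnover in a short chase, using MG132 and epoxomicin separately. Slower loss with both in healthy cells supports proteasomal degradation.

Keep the inhibitor only if a mild treatment measurably improves recovery. Otherwise, omit it and grow a larger culture.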